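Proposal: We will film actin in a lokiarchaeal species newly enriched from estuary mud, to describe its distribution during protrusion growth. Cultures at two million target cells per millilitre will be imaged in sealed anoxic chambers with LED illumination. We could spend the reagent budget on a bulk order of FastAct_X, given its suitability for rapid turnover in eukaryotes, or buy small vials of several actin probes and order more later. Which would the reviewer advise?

Review: The first option stakes the project on one detector whose credentials come from another branch of life. Such tools respond to a particular molecular detail, and relatives without it go unreported. People who culture intestinal worms meet this when an endotoxin test overlooks mycoplasma, a bacterium that lacks the surface molecule being measured.

Your archaeon's actin could be similarly invisible to FastAct_X. You would then have spent the budget on faint images, and might describe actin-rich protrusions as empty. I cannot be sure of that in a new species, but a relative gives grounds for suspicion.

In Ca. Lokiarchaeum ossiferum, the eukaryotic advantages of these probes do not carry over. Original FastAct labels bodies and moving protrusions, while FastAct_X and SiR-actin give very little signal, probably because their affinities differ. Buy the small vials and compare all three on one culture, beginning with SPY650-FastAct at 1:1,000 for three hours or more. Look for labelled, moving protrusions beside dark bacterial partners, and adopt the lowest concentration that shows them. Because FastAct appears to slow protrusion growth about twofold in that relative, use stained cells to map actin and unstained cells, filmed by phase contrast, to measure speed.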